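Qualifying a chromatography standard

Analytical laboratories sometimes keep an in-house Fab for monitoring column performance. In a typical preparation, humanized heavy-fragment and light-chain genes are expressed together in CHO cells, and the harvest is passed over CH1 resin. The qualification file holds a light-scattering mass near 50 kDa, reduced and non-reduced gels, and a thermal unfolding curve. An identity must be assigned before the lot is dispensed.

Assigning identity requires direct evidence of chain pairing. Acquire a non-reduced intact LC-MS spectrum and examine it for Fd–light, Fd–Fd and light–light species. Each expected mass is the sum of its chains, adjusted for modifications, less 2 Da per disulfide.

The existing file is insufficient because BiP fails to retain some humanized heavy chains, which are exported as covalent homodimers alongside Fab. Such dimers share its resin binding, approximate mass, electrophoretic pattern and thermal stability. Agreement among tests that both species pass says nothing about which is the major component.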